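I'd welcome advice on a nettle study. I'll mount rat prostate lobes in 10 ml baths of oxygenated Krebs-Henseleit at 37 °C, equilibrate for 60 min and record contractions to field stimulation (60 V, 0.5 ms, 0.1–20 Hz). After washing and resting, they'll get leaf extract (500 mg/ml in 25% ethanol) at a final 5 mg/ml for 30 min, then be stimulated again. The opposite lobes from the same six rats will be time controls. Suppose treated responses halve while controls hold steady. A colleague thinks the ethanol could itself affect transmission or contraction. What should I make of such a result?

I would take that result as showing that the nettle leaf extract inhibits nerve-evoked contraction of the rat prostate. The ethanol is very unlikely to account for a halving.

Going from 500 mg/ml to 5 mg/ml is a hundredfold dilution, so you will add 100 µl to each 10 ml bath. That gives 0.25% ethanol by volume, or roughly 43 mM. Your colleague is right that ethanol can depress transmitter release and smooth muscle contraction, but at this concentration any effect in an isolated preparation should be small. Losing half the response would generally take several times as much, roughly 1% or more. The solvent might shift your estimate of the inhibition slightly, but it should not change the conclusion. Adding 100 µl of 25% ethanol to the control lobes costs nothing and would let them serve as both vehicle and time controls.

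The paired design deals with the other ordinary explanations. Steady responses in the opposite lobes would show that fatigue, repeated stimulation and deterioration in the bath are not causing the fall, and each rat provides its own comparison. Express each lobe's second frequency-response curve relative to its first, then compare treated and control lobes by repeated-measures analysis across frequencies, with six rats as the sample size.

Field stimulation with these short pulses contracts the prostate mainly through sympathetic nerves releasing noradrenaline, with a contribution from ATP. The inhibition could therefore lie in transmitter release, at the receptors or in the muscle itself. To locate it, test the extract against added noradrenaline, ATP or α,β-methylene ATP, and high potassium. Preserved responses to all of these would point to the nerves, selective loss of one agonist response to its receptor pathway, and a general reduction to a direct action on the smooth muscle.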